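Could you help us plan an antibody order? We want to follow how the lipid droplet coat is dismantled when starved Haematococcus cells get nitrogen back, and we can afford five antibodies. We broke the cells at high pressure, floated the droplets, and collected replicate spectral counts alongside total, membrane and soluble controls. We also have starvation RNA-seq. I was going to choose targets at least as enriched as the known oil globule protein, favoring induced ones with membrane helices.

Choose by abundance first. True coat proteins can be unenriched against every control in crude preparations, so your marker's ratio should neither set the threshold nor disqualify the sample. Confirm instead that it is plentiful and that stained droplets look intact.

Divide counts by protein length, scale each sample to sum to one, and average replicates. Shortlist the highest reproducible proteins, excluding obvious contaminants but keeping a few unenriched ones. Don't let induction or helices override this. Since supporting evidence is slim, check tagged candidates against a lipid stain before buying antibodies.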